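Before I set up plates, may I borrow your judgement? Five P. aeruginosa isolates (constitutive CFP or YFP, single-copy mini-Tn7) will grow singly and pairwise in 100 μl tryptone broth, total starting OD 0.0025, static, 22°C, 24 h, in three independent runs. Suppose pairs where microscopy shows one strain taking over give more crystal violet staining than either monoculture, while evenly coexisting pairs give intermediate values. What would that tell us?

I'm thinking first about what crystal violet assumes. It was developed for single-strain films, and relies on retained dye tracking the material that stays attached after washing. P. aeruginosa suits that well, but in a mixture one isolate may lyse another with pyocins, and the dye also binds dead cells and DNA.

Could debris alone explain the excess? It would have to survive washing and lift staining above even the better monoculture. Starting at OD 0.0025, a strain suppressed early leaves very little material, and the pair has no more nutrients than either strain alone. I therefore doubt that stained corpses dominate. Released DNA might help survivors attach, but that would be a real increase in biofilm.

I also wonder about the fluorescent labels. Single-copy mini-Tn7 insertions occupy a neutral site and usually cost little, and each strain carries its label in monoculture too. Any burden would have to boost staining specifically in takeover pairs, which seems remote.

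So I'd read the pattern as evidence that increased biofilm accompanies competitive exclusion among these isolates. Simple replacement should give roughly the winner's monoculture value, and simple sharing should give the intermediate values your coexisting pairs show. Exceeding both means the encounter adds attached biomass, and one partner's loss argues against cooperation. It wouldn't yet establish pyocins, active damage sensing or more living cells. I'd set up the plates as planned, then pursue mechanism with cell-free supernatants and pyocin-deficient mutants.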